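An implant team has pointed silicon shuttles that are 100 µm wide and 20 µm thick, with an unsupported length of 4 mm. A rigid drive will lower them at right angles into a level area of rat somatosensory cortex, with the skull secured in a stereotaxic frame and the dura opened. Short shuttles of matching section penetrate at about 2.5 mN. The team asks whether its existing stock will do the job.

**1. What would a hasty rejection of these shuttles get wrong?**

It would apply a rule for ganglia to a surface that holds the tip. On curved, mobile tissue with a tough sheath, the point may skate or the target may roll, so design starts from an effective length factor of K = 2. Using that here predicts buckling at 1.7 mN and prompts an unnecessarily thick, more damaging shuttle.

**2. Which end condition suits this preparation?**

The usual fixed-pinned condition, K = 0.7, is reasonable. The approach is perpendicular and the exposed cortex is flat and stable, so the point can seat and stay in place.

**3. Is the stock adequate?**

Yes, the calculation supports using it. The smallest second moment of area is I = width × thickness³/12, or 6.7 × 10⁻²⁰ m⁴. Taking E = 169 GPa and L = 4 mm gives π²EI/(KL)² ≈ 14 mN. This exceeds the entry force more than fivefold, allowing for ordinary variation. The team can proceed, confirming that the first shuttles enter without bowing.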